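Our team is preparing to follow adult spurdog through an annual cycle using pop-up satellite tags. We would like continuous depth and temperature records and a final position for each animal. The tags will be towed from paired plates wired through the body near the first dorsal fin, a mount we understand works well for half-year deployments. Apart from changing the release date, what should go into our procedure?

Specify that the front wire must run through the cartilaginous base of the first dorsal spine. Half-year performance is a poor guide here, since wires set further back in muscle can be moving outward all along and come free in about the sixth or seventh month.

Rehearse on a carcass of comparable size and dissect it to verify the route, as no standard depth exists. On live sharks, place the silicone-padded plates below the fin with their forward holes over the spine's base. Pass a hollow needle through the cartilage from one flank to the other, feeling for its firmer resistance and avoiding both the hard spine and the vertebral column. Add a parallel needle through muscle one hole spacing behind, feed the wires through and secure the plates. Keep the harness only as long as fin clearance requires.

Experience is confined to a few large pregnant females and to a year at most. Audit your own outcomes by recording why tags finish early, whether they surface with plates attached, and whether wires have shifted in recaptured animals.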